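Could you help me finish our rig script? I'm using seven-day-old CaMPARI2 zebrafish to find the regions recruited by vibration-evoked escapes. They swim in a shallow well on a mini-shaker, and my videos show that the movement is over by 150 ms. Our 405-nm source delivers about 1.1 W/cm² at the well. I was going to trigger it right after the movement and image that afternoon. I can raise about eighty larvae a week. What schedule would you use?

I would move your trigger to 750 ms after the vibration and leave the light on for 250 ms. That will feel late, but CaMPARI2 labels a quick burst best when illumination begins half to three-quarters of a second after the stimulus. Even a 250-ms onset tends to cost you contrast and agreement between larvae. Calcium buildup and slow switching of the protein are the likely reasons, though that is unproven.

Reports from different groups don't fully agree, so spend your first batch checking. Assign about ten fish to each of four onsets: 250, 500, 750 and 1,000 ms. Add a control group whose light goes off exactly when the shaker fires. Give everyone 100 trials at 45-s intervals, which takes 75 minutes, and use your videos to confirm that the groups escape equally often.

Before imaging, write down the auditory and reticulospinal regions you expect. Align the brains to an atlas, divide each regional red/green ratio by its control median, and take log2. Run the main experiment at the onset where those regions are both high and consistent.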